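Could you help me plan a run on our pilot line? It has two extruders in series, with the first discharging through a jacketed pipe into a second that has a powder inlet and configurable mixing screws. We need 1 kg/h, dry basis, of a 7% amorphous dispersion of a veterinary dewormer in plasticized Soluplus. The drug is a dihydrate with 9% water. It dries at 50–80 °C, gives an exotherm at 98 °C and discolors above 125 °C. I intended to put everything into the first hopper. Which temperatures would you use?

The feed location matters most, so send the drug to the second machine. Your exotherm suggests that drying leaves it briefly disordered and easier to dissolve. In the first machine, it could recrystallize among polymer particles that have yet to melt.

Use the first extruder to melt only the excipients, at around 140 °C. Cool the stream until it measures about 70 °C at the powder inlet, and hold that through the die. Check beforehand that your plasticizer gives roughly 1,000–10,000 Pa·s there, and watch pipe pressure and torque.

Supply 930 g/h of carrier. The dihydrate rate is 1,000 × 0.07 / (1 − 0.09), or about 77 g/h. Don't predry it, as anhydrous crystals would seed more. Put a 90° kneading block right after the inlet, then convey to the die in about a minute.

This approach has support from only one drug and carrier, so repeat the run with anhydrous dewormer and compare both under polarized light. If you see crystals, knead harder or lower the loading before heating further. You will still need moisture, dissolution and stability data.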